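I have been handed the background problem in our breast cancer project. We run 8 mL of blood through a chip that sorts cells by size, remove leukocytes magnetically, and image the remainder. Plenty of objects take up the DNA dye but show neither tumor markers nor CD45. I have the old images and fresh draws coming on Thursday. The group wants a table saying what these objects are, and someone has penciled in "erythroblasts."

I should add fluorescent concanavalin A and score bare nuclei as their own class. A nucleus can be big enough to sort with cells while lacking the surface antigens that beads and antibodies need. More lineage antibodies would miss it, but this lectin binds nuclear envelope glycans. Such nuclei could be about half our background, well ahead of erythroblasts.

Thursday's panel also needs DRAQ5, tumor markers, CD45/CD16, glycophorin A, CD41 and brightfield. Since the lectin can bind cell surfaces too, I'll first set its threshold using intact cells and deliberately isolated nuclei.

Among tumor-marker-negative DNA events, lectin alone will mean bare nucleus, CD45/CD16 alone leukocyte, and glycophorin A alone erythroblast. Continuous CD41 alone, with matching morphology, will mean megakaryocyte. Everything else stays unclassified. I'll tabulate counts per milliliter of blood and shares of background, hoping to cover over 90%.

The expected proportions rest on little evidence, so I'll confirm missing cytoplasm in brightfield and run healthy blood alongside. For now, the old events get labeled "probably a mixture led by bare nuclei, unconfirmed."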